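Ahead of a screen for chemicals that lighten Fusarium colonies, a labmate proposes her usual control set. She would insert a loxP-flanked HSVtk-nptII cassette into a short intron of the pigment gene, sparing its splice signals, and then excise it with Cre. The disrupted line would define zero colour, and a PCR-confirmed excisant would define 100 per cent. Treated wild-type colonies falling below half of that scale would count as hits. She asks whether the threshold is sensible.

The threshold depends on the excisant being fully coloured, which PCR cannot establish. Cre leaves a 34 bp loxP scar, and in a short Fusarium intron this can substantially impair gene function despite an intact donor, branch point and acceptor. A pale standard would inflate every score and hide real hits.

The main correction is to move the insertion. The cassette also switches the gene off from just upstream of the start codon, where the scar can be nearly harmless. She should proceed as follows.

1. Insert the cassette upstream of the start codon, starting at 7 bp.
2. Select on 30 mg/L G418, confirm integration and colour loss, and single-spore purify twice.
3. PEG-transform 100 µL of protoplasts (10^8/mL) with about 5000 units of Cre instead of DNA. Include a no-Cre control.
4. Plate 600 µL of the roughly 6 mL finished mixture in 15 mL of regeneration medium. After 2 hours, overlay with 15 mL containing 123 µg/L 5-fluoro-2'-deoxyuridine (FdU).
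5. After 4 to 7 days, move colonies to minimal medium with 12.3 µg/L FdU. Pick spares, as up to about half fail to grow there.
6. Run a three-primer PCR distinguishing the wild-type, disrupted and excised alleles. Most survivors have excised correctly.
7. Grow equal plugs of excisants, wild type and disrupted parent on the screening medium, comparing onset and intensity of colour. Results differ between labs, so this check on her own gene belongs before the screen.

She should expect the upstream excisant largely to regain its colour, and keep it as the restored control if it does. If it falls short, she should make that control by scarless replacement. For calling hits, she should set 100 per cent with untreated wild type and apply her halfway threshold to that scale.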